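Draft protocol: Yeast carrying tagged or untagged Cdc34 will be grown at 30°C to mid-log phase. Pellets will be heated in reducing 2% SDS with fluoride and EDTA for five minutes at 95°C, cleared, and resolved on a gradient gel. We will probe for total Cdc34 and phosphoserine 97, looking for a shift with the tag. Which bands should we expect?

Comments: The design varies the strain but holds the extraction fixed. Such a comparison can identify a signal only if the common handling lets it through. Otherwise test and control go blank together, with nothing to show why.

Here, expect the total band to shift, but be prepared for no phospho band in either strain, which could lead you to discard a good antibody. This site can become invisible when cells are heated in SDS, even with both inhibitors. Whether heat itself is responsible is unknown, so I suggest testing that along with the extraction.

1. Snap-freeze two pellets from one culture, and extract one as drafted.
2. Lyse the other with glass beads in 300 µl of cold 1% Triton buffer with 50 mM NaF, 5 mM EDTA and protease inhibitors, cooling between three one-minute rounds.
3. Add loading buffer to this lysate. Leave half unheated, and give half five minutes at 95°C.
4. Blot 50 µg of all three preparations with both antibodies.
5. If only bead lysis recovers the band, use it for the shift test, omitting heating if the heated half loses signal.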